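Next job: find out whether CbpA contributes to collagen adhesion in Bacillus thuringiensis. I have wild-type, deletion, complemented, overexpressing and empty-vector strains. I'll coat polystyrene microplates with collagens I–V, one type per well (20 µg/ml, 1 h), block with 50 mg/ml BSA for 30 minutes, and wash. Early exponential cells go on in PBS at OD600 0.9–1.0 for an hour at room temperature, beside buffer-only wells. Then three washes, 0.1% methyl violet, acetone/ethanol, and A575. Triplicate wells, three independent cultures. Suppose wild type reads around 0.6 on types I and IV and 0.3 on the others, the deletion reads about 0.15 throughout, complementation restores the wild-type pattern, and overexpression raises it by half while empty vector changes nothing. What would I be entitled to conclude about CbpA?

Let's start with the surface, since a cell meets collagen, BSA and any polystyrene left exposed. Could CbpA simply stick cells to the plastic or the blocker? Our buffer-only wells can't tell us, because they contain no cells. But every well has the same plastic and the same heavy block, so general stickiness should give similar readings across coatings. Instead, subtracting the deletion's 0.15 leaves 0.45 on types I and IV and 0.15 on the others. For plastic to explain that, those two coatings would have to leave roughly three times as much accessible surface after blocking with 50 mg/ml BSA, which is unlikely. Background attachment could, however, account for the smaller signal on II, III and V.

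Next we have the dye, which reports retained biomass. Could CbpA increase clumping or staining per cell? That might amplify the signal, but we load matched densities for only an hour in PBS, leaving little opportunity for growth or biofilm. A general increase in staining would also multiply the deletion's flat profile without creating a preference for particular collagens.

Finally, the wells may not retain equal amounts of each collagen, even from equal coating concentrations. That could readily affect a twofold ranking between types, but it cannot explain differences between strains on the same coating.

So we can conclude that CbpA contributes substantially to B. thuringiensis adhesion to immobilised collagen, most clearly types I and IV under these conditions. Loss on deletion, restoration by complementation and an increase on overexpression, with no vector effect, tie the phenotype firmly to CbpA. Cells on BSA-only wells would show whether the weaker binding to II, III and V is collagen-specific. Claiming direct binding or ranking affinities would take purified protein, but the adhesion conclusion stands.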